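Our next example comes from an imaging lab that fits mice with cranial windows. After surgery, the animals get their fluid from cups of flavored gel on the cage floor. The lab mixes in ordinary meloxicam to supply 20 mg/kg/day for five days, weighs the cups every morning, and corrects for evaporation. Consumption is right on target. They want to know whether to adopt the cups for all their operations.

Ask yourselves when that gel disappears. Mice eat and drink chiefly after dark, so a cup has the same weakness as a medicated bottle, and a daily weighing conceals it.

Here is the check. Divide the quiet hours by the drug's half-life, then halve the level that many times. Meloxicam's half-life in a mouse is roughly 2.3 hours. Seven quiet hours make three halvings, leaving an eighth. Twelve leave about three percent. You should expect late-day levels under the estimated therapeutic range, although we don't know for certain that pain returns.

Meanwhile, the gut still faces the whole dose. Five days of this much can injure it and make animals gravely ill, females especially.

So the lab should ask its veterinarian for another drug, perhaps carprofen, or a route independent of appetite, with surgery covered separately. Because I am extrapolating from water to gel, they should test any new gel in both sexes. That means measuring plasma at dawn and dusk, early and late in treatment, and examining the stomach and small intestine microscopically.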